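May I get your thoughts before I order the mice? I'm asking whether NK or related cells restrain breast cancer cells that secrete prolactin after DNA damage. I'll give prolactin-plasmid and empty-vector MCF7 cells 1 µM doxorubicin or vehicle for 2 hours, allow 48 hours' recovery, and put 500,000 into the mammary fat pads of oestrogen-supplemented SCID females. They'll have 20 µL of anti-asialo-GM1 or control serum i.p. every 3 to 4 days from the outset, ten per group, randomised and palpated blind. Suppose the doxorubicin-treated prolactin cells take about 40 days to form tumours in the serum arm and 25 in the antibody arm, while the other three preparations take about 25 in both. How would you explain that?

I picture one of these cells taking up doxorubicin for two hours, accumulating DNA breaks and spending two days mounting a damage response. At injection it is probably still stressed, and may display ligands that NK cells recognise. It then lands in a mouse with no functional T or B cells but working NK cells, and is most exposed during those first days. Could it simply be too damaged to grow promptly? That would need to cost about 15 days, yet the same preparation grows on schedule with antibody, and damaged empty-vector cells do so in both arms. Damage alone doesn't explain it.

Next I wonder whether the antibody acts on the cancer cell itself. If it bound, I would expect complement or phagocytes to harm the cell and delay tumours, whereas here they arrive sooner. It would instead have to stimulate growth in only the damaged, prolactin-secreting preparation, by just enough to match all the others. With no effect in the other three preparations, I find that much less likely than removal of an immune restraint.

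Then I ask which neighbours disappear. Dosing from the outset should remove NK cells during establishment, but anti-asialo-GM1 also affects basophils and some macrophages and other innate lymphoid cells. That limits how precisely I can name the effector, although your wording of NK or related cells largely allows for it.

I would explain the result as DNA damage and prolactin together making the cells susceptible to restraint by asialo-GM1-positive host cells, most probably NK cells. Neither suffices alone, and depletion removes the roughly 15-day delay. Prolactin might increase the damaged cells' visibility or support the effectors, which this experiment won't distinguish. I would order the mice, confirm depletion by flow cytometry, and describe the effect as delayed establishment, since the tumours still form.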